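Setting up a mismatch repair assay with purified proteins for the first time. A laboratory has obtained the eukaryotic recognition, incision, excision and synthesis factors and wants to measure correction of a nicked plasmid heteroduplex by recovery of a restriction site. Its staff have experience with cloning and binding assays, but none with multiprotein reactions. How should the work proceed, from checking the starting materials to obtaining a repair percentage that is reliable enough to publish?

Get one complete reaction working on a 5′-nicked substrate first, since it needs the fewest components, then move to a 3′ nick. Follow a published protocol for your species, using these as starting points.

1. Check the proteins. You need MutSα, MutLα, Exo1, RPA, PCNA, RFC and Pol δ. Confirm purity and concentration, test for stray nucleases, and freeze single-use aliquots at −80°C.

2. Test activities in small groups: mismatch binding by gel shift, MutSα-stimulated excision by Exo1, MutLα incision with MutSα, PCNA and RFC, and PCNA-dependent synthesis on primed circular DNA.

3. Make one large substrate batch, with a G-T mismatch disrupting the restriction site and a nick a few hundred bases away. Without proteins, it should give under about 2% cleavage, while a site-positive homoduplex should cut completely.

4. Assemble 20 µl on ice with 100 ng DNA, 25 mM HEPES pH 7.5, 100 mM KCl (counting salt from proteins), 5 mM MgCl2, 2 mM ATP, 100 µM each dNTP, 1 mM DTT and 0.1 mg/ml BSA. Try roughly 20 nM MutSα, 10 nM MutLα, 1 nM Exo1, 100 nM RPA, 20 nM PCNA and 5 nM each of RFC and Pol δ.

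5. Incubate for 5 to 60 minutes at 30°C for yeast or 37°C for human proteins. Stop with SDS, EDTA and proteinase K, purify, and digest with the diagnostic enzyme plus a linearizing enzyme.

6. Include no-protein, single-omission and covalently closed controls. MutLα should be essential with a 3′ nick but can be dispensable with a 5′ nick. Omit only Pol δ to measure background, since some unrepaired sites, such as PstI with an extra T, become cleavable when MutLα nicks nearby. Don't subtract the no-MutSα value: with yeast proteins, omitting MutSα can increase Pol δ strand displacement from a 5′ nick, which also restores the site. Test mismatch dependence with a binding-defective mutant (yeast Msh6-F337A) instead. If repair is weak, titrate salt and Exo1 first, and use a repair-competent extract to check the substrate.

7. Quantify unsaturated gel images, dividing the two product bands by the sum of all three bands and subtracting the no-polymerase background. Give both raw percentages too. Choose a time before the plateau, and report the mean and standard deviation of at least three independent experiments, confirming key results with second protein and substrate preparations.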